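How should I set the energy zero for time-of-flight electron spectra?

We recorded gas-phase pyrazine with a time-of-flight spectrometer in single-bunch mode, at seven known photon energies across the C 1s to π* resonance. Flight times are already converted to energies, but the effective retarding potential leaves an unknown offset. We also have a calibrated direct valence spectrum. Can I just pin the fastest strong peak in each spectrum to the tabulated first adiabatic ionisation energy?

Best answer: That peak may not be the origin. Nuclei move while the core hole exists, redistributing vibrational intensity whichever spectrometer collects the electrons. If you pin an excited level to the adiabatic value, your kinetic energies come out too high, probably by one to a few tenths of an eV. Leading edges change too.

Choose your reference by how well it keeps its shape. Match the resolutions, then overlay every isolated one-hole band on its direct counterpart at all seven energies, letting height and offset float. Take the band that changes least and retains a measurable, recognisable peak, even if another is sharper in the direct spectrum.

Read that same peak's binding energy, BE_ref, from your direct data. Measure its position, KE_ref, in each resonant spectrum and add Δ = (hν − BE_ref) − KE_ref to the whole energy axis.

Support for this approach is qualitative and limited to one molecule, so plot Δ against photon energy at fixed retardation. If it follows the absorption profile, suspect a moving reference. If no band is stable, use a calibrant gas at identical settings.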